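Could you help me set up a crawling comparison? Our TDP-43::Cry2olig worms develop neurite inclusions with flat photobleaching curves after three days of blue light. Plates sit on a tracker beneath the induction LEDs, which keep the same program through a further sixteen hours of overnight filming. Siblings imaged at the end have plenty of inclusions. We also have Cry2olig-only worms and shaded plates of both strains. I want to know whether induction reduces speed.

You can use the full recording in a standard comparison. Overnight assays become a problem when illumination ends first, because inclusions that remain immobile six hours later may dissolve after roughly twelve. Your LEDs keep running, so that dark interval never occurs, and the siblings confirm that inclusions are present.

1. Match ages, food and agar temperature across the four groups, and randomize plate positions.
2. Apply identical tracking settings throughout, excluding collisions and plate edges by rules chosen beforehand.
3. Calculate mean speed per plate and repeat on independent days, treating plates as the replicates.
4. Fit speed against strain, illumination and their interaction, with day as a block. Shaded fusion worms account for damage from the fusion itself, while lit Cry2olig-only worms account for light and tag clustering.
5. Report the interaction and its confidence interval as the additional effect of inducing the TDP-43 fusion.

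This design needs no dissolution time course. Experience with persistence in darkness varies among labs, so check it in your strain if you ever film after switching off.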